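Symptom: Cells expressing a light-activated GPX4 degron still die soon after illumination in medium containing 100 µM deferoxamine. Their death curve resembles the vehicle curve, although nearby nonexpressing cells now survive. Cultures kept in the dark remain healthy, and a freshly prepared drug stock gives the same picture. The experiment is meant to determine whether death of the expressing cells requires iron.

Likely cause: Deferoxamine mainly binds iron outside cells, which can stop propagation without protecting acutely triggered cells. Extending preincubation by hours is not a dependable remedy.

Action: Switch to 100 µM 2,2′-bipyridyl, which crosses membranes. Try adding it 30–60 minutes before light, and leave it in. Include 0.1% DMSO and bipyridyl without light as controls. Identify expressing cells before illuminating and score them separately. Protection supports iron dependence despite the deferoxamine result.

Caution: Evidence is limited and laboratories disagree, so verify the difference between the chelators in your own line.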